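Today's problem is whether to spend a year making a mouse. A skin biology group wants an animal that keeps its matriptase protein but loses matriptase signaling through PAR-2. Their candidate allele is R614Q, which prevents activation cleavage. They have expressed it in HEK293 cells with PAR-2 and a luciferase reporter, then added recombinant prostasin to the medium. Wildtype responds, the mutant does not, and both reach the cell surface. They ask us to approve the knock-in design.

First, have them repeat the experiment with the cells making their own prostasin, from a plasmid encoding the full-length, active, membrane-anchored enzyme. Given that partner, R614Q signals about as well as wildtype. Given soluble prostasin, it looks dead. They could be about to build a mouse that retains the very function they meant to remove.

Why didn't their controls warn them? Wildtype responds to either form of prostasin, and surface staining tells you only where a protein is. Neither shows that the stimulus suits a zymogen, which is a much weaker enzyme and may need its partner in the same membrane.

Here is the recipe. Plate 250,000 HEK293 cells per coated well in a 24-well plate. A day later, transfect 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Never vary HAI-1, since it restrains background and preferentially inhibits cleaved matriptase. Pair wildtype, R614Q, catalytically dead S805A and no matriptase with each of three partners: active prostasin, inactive S238A prostasin and empty vector. Replace the medium at 18 and 48 hours, starve of serum overnight, and read the plate without adding any protease. Divide each firefly/Renilla ratio by the no-matriptase ratio for the same partner.

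You should see induction only where wildtype or R614Q meets active prostasin. If R614Q fails, troubleshoot the assay. Because induction can be small, confirm it in fibroblasts expressing alkaline phosphatase-tagged PAR-2. Wash at 48 hours, collect medium for four hours, and strip with 10 nM trypsin for 20 minutes. Express released over stripped activity relative to empty vector. Here wildtype may work without prostasin.

Anchorage is the likely explanation, though dose and timing also differ, and the contrast rests on one overexpressed mutant. Even so, I would not approve R614Q as a signaling-null allele.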